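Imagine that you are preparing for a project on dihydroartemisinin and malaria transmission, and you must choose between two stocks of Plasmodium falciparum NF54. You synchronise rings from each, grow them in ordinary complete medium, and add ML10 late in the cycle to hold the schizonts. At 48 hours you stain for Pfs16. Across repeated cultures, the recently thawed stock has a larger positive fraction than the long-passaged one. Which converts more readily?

These rings grew in ordinary medium, and that settles how we read the slides. Had they received a dihydroartemisinin pulse, Pfs16 positivity could have risen in that cycle without any extra gametocytes, and we would want day-4 morphology or an independent reporter before believing it. But the drug work has not begun, and ML10 is there only to prevent egress in both stocks. So divide positive parasites by total parasites, multiply by 100, and compare as usual. The recently thawed stock has the higher baseline conversion.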